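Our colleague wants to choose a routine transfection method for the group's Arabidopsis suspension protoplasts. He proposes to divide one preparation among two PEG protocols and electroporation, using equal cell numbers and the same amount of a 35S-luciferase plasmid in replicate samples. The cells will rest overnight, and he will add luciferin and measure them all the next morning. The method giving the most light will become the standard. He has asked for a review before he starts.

The step worth a second look is the overnight rest, because it can spoil assays of inducible reporters. With ARR5-luciferase in these cells, it raises the light from untreated wells and greatly weakens the response to cytokinin. That assay should be started about six hours after transfection.

His plasmid, though, uses the constitutive 35S promoter, and he is applying no inducer. He wants to know how much expression each method delivers from a given number of starting cells. There is no treated-minus-mock difference to lose, and the light present by morning is exactly the quantity he wants to compare. Nor is there any reason to add ARR2, which serves to enlarge a cytokinin response.

The shared preparation, matched DNA and replicate samples make this a fair comparison, provided that each sample gets the same rest and the same time in luciferin. He should keep the overnight incubation, read the samples the next morning and adopt the method that reliably gives the most light.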